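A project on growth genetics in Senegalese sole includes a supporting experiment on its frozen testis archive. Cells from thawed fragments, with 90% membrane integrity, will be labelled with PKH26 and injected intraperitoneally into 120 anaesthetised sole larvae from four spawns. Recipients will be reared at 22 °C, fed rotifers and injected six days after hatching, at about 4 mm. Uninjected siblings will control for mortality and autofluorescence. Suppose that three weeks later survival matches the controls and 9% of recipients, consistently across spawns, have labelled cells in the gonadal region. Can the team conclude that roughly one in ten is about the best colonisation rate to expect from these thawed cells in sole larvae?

Let's first see what the 9% measures. With at most 120 recipients, we have about eleven positives or fewer, giving a 95% interval of roughly 5 to 16% at best. Agreement across four spawns argues against one poor batch, matched survival argues against heavy selective loss from injection, and the siblings cover autofluorescence. PKH26 can mark somatic cells or pass to phagocytes, but that would inflate the count, so it wouldn't conceal a higher rate. Gross freezing damage also looks unlikely with 90% intact membranes, although that doesn't tell us how many cells are spermatogonial stem cells.

To call this the best rate, we also need the recipients to have been at their most receptive. Intraperitoneal transplantation was developed in newly hatched salmonids, where donor cells follow the signals guiding the host's own primordial germ cells and enter the gonad before somatic cells enclose it. Success falls steeply once that window closes. Salmonids develop slowly in cold water, so the window is comparatively generous.

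Our sole are developing at 22 °C and will begin metamorphosis at around ten days, so a few days cover a large developmental change. Injecting at about 4 mm has, from memory, worked in other marine fish, but equal length doesn't establish equal gonadal stage across species. Nothing here tells us where the host germ cells are on day six. We could be early, on time or late. And because all four spawns were injected at the same age, a timing mismatch would give us just the consistent, low rate we see.

So no, treating one in ten as the ceiling risks blaming the archive for a limit set by recipient stage. We can report about 9% with labelled cells in the gonadal region under this protocol. If the team needs a best achievable rate, we should inject the same preparation and dose at several ages on either side of day six.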